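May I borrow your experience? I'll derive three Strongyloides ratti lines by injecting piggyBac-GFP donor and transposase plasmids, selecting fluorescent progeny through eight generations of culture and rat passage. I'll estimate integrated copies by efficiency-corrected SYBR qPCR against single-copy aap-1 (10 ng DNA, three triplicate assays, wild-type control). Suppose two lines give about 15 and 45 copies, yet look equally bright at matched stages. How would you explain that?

Let's start with what we are measuring. The qPCR counts gfp DNA per genome, whether or not it is expressed, while brightness reports protein made by the active copies. We have no strong reason to expect the two to be proportional.

Could leftover donor arrays be inflating the 45? Our primers would amplify them, and we would need an average of 30 extra copies per genome to explain the gap. But in Strongyloides, non-integrated transgenes are generally silenced after the first generation, so picking fluorescent progeny selects for integrants and does little to maintain arrays. Arrays also segregate unreliably. As a rough illustration, 50% transmission per generation leaves under 1% carriers after eight generations, so even an array of several hundred copies would add only a few to our average. Some persistence is possible, but it is unlikely to explain a threefold difference.

Could the measurements be misleading us? A threefold difference is about 1.6 cycles, well beyond the usual scatter of repeated, efficiency-corrected assays against a single-copy reference. A saturated camera could hide a brightness difference, and our eyes are poor photometers, so we should compare unsaturated images at fixed settings before calling the lines exactly equal. Still, we don't need an artefact to get this result.

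PiggyBac inserts at TTAA sites across the genome, so each line has its own set of chromatin surroundings. A few well-placed copies may supply most of the GFP, while others are weak or silenced, and silencing can increase with copy number. We have also selected every line for visible fluorescence, which can narrow the differences in brightness.

We would therefore read these as lines with roughly 15 and 45 integrated copies, averaged over each population, with lower expression per copy in the second, most likely through position effects and partial silencing. Stage-matched gfp RT-qPCR should show similar transcript levels if that explanation is right.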